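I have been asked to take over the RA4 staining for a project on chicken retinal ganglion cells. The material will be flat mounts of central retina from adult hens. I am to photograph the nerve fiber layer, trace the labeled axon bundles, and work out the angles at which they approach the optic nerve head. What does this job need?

Above all, I need to keep the nerve fiber layer intact and in focus, so that I can follow each bundle. RA4 causes trouble when cell bodies are counted in early retina, since at embryonic days 5–6 it labels central precursors of every neuronal class. My birds are adults, though, and I am tracing axons in a mature fiber layer, which RA4 is well suited to show. I will use the usual stain and record the bundles as ganglion cell axons.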